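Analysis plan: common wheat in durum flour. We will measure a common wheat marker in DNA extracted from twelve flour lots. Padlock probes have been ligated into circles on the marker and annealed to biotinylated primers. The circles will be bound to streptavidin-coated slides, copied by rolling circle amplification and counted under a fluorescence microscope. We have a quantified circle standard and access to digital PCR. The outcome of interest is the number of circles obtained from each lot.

The products will grow while tethered to streptavidin-coated glass. In ordinary phi29 buffer, they spread on this surface into faint, irregular objects with several peaks, so some are missed and others are counted repeatedly. We will therefore amplify in 15% PEG 4000, which gives about one bright, round spot per captured circle. Compaction oligonucleotides are much less effective and will be omitted.

Because this optimum rests on one slide type, we will first compare 0, 10, 15 and 20% PEG on our slides, choosing by spot count, brightness and roundness.

Circles will be captured for two hours at 37 °C in 5 mM Tris (pH 7.5), 1 M NaCl, 0.5 mM EDTA and 0.05% Tween-20, followed by two washes.

At 15% PEG, each 50 µl reaction will contain 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs, 1 µl of 10 U/µl phi29 polymerase and 27.75 µl of water. Wells will be incubated sealed and humidified for two hours at 37 °C and washed twice. We will stain for ten minutes at 37 °C with 100 nM detection oligonucleotide in capture buffer containing 10% dextran sulfate, wash, and image at least three fields at 20×.

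Total spots will equal mean spots per field multiplied by well area divided by field area. Captured circles will equal input minus unbound circles, measured by digital PCR across the ligation junction. The ratio of total spots to captured circles should approach one, and dilutions of the standard should give a log-log slope near one. We expect a usable range of roughly 1 fM to 10 pM, depending on the chamber, and will dilute samples whose spots merge.

Only about half the circles are likely to bind. Capture and ligation losses will be calibrated separately before counts are converted to marker copies.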